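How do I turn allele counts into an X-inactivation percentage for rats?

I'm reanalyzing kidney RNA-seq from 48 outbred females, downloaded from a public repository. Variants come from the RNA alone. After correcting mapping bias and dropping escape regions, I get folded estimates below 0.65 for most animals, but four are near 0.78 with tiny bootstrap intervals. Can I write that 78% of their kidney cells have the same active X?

You can't yet, because you need to see those same samples' autosomes. A minority of public libraries, including rat libraries, are imbalanced there too, even with reference bias removed. The cause is uncertain, though material from several animals could do it. Your bootstrap measures precision and cannot tell you where the imbalance came from.

For all 48 rats, take the two autosomes whose lengths are closest to the X and call variants exactly as before. Use the same filters on all three chromosomes: require ten reads per allele, keep the deepest SNP per gene, and drop sites whose mean reference fraction across samples falls outside 0.40–0.60. With ten or more SNPs, compute x = max(r, 1 − r) from each reference fraction r and fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, keeping μ between 0.5 and 1.

Throw out any rat with μ of 0.60 or above on either autosome. This is a practical screen, so make sure your typical autosome lands at 0.50–0.60.

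If your four pass, you can say that approximately 78% of sampled cells share an active X, although passing does not eliminate artifacts confined to the X.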